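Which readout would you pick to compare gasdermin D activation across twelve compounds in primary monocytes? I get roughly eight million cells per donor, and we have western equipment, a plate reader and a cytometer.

I'd use kinetic dye uptake on the plate reader, then confirm the hits by western. It follows membrane permeabilisation in real time and uses few cells, though it isn't specific to gasdermin D by itself.

Seed 50,000 monocytes per well in black, clear-bottom 96-well plates, in phenol red-free medium with about 0.5 µM SYTOX Green. Twelve compounds at three concentrations in triplicate take 5.4 million cells, leaving enough for controls and a small blot.

For inhibitors, prime with 100 ng/mL LPS for three hours, add compounds for 30 minutes, then add 10 µM nigericin. Read every five minutes for two hours at 37°C. For activators, substitute the compounds for nigericin and read for longer. Include vehicle, nigericin with and without 20 µM VX-765, and Triton lysis wells, plus cell-free compound wells to catch fluorescence artefacts.

Compare area under the curve within each donor, using at least three donors. Save the supernatants for IL-1β, remembering that monocytes can release it after LPS alone without dying.

Blot the best two or three compounds for the 31 kDa fragment, using about 500,000 cells per lane. A direct pore blocker can stop dye uptake while leaving cleavage intact. I'd choose cytometry only for mixed populations, because pyroptotic cells are easily lost during handling.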